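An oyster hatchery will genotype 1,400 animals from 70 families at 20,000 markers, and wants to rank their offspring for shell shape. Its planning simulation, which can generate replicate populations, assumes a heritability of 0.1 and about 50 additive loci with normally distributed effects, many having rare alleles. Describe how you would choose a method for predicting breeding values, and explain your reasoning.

**Model answer:** Thousands of measurements are being used to track a few dozen causes of very different strengths. In problems of that shape, assuming that all measurements are equally promising sacrifices information that a more selective method may recover.

GBLUP, the customary choice for a noisy additive trait, makes that assumption about markers. Here, common alleles with large effects will account for much of the genetic variance, and a random forest can direct its splits towards them. Adopting GBLUP untested could therefore mean ranking the offspring less well than the data allow.

In livestock simulations, probably through this concentration, a tuned forest can outperform GBLUP at about 50 purely additive QTL. A reference of 1,000–2,000 and a heritability of 0.1 favour the forest. The ranking turns chiefly on QTL number, as forests weaken with added loci and GBLUP is largely indifferent. Oysters have different linkage disequilibrium and family structure, so the advantage is only a possibility until checked.

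I would simulate 50, 100 and 5,000 QTL in the hatchery's own population structure. After tuning on a separate replicate, I would fit both models to about 20 shared replicates and correlate offspring predictions with true breeding values. I would prefer the forest only if its paired advantage is clear against the standard error, and the real trait's top regions explain enough variance to support that scenario.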